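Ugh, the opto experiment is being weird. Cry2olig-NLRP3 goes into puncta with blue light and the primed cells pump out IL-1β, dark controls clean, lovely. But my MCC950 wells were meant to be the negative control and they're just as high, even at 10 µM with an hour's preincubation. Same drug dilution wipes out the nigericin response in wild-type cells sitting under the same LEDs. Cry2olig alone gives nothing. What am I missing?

Forced clustering can make NLRP3 resist MCC950 while still signalling through its NACHT domain. The drug holds that domain closed, and clustering probably loosens it despite preincubation, though that needs checking for Cry2olig. Your controls already argue against dead drug, photodegradation and simple phototoxicity.

I'd try these in order:

1. Add oridonin (0.5 to 2.5 µM) or CY-09 (1.5 to 6 µM) before illumination, checking viability and priming. They bind differently, so I'd expect inhibition.
2. Image puncta and ASC specks with and without MCC950. Both should persist. Include 20 µM VX-765 as your replacement negative control, which should remove IL-1β but leave both structures.
3. Give the opto cells nigericin in the dark, with and without MCC950. Inhibition shows that the unclustered fusion can bind drug, provided there's no endogenous NLRP3. If it's resistant here too, the tag may be distorting the protein, so try a longer linker or the other terminus.
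4. Titrate light down to around a tenth of your current dose, and lower expression if possible. Strong clustering could be masking a drug-sensitive component.

If it stays resistant, report that and use a pyrin-deleted fusion or ASC knockout for specificity. Both should give puncta without IL-1β. So should a Walker A mutant, which can't bind ATP. If that still fires and the other NLRP3 inhibitors fail, Cry2olig may simply be packing pyrin domains together. Handle the dark plates under red light, and avoid the GFP channel before stimulation, since 488 nm excitation activates Cry2.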